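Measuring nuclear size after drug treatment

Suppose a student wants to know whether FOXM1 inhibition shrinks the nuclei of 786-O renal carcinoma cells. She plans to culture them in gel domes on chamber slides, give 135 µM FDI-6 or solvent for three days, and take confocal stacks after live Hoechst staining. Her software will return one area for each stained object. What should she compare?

A table of nuclear areas is built from whatever exceeds a brightness threshold, so an unstained cell contributes no row. In 786-O gels under this regimen, about half the cells show no nucleus with live Hoechst. Those nuclei that remain are often small or fragmented, and one can contribute several rows. The average therefore misrepresents the culture.

She should first establish which cells the table covers. Living cultures are incubated for 30 minutes in 2 µM calcein-AM to reveal live bodies and 4 µM ethidium homodimer-1 to reveal dead cells, with 5 µg/mL Hoechst 33342 present for the closing 8 minutes. She then merges these images with transmitted light and examines the full depth of about 100 treated and 100 control cells.

If treated bodies are blank where similarly deep controls stain clearly, the body becomes the unit of counting. Calcein outlining, with no nucleus or roundness requirement, is the first thing to try, supplemented by bodies found only by ethidium or transmitted light. Because its success with affected cells is uncertain, she checks it against blinded manual counts.

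After assigning each DNA piece to its body, she should compare three quantities together: the fraction with undetectable nuclei, the fraction with fragmented nuclei, and the size of visible nuclei.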